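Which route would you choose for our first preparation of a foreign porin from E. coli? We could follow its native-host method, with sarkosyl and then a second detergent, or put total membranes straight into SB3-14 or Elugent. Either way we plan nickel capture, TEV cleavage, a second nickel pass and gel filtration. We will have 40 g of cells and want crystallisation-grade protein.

Most people would fear inner membrane contamination with the second route, but your three columns should remove it. The first route adds a treatment validated only in another host. Such a step can buy purity at the expense of later solubility, and chromatography cannot recover what never dissolves.

In E. coli, sarkosyl can leave a porin insoluble in the very detergent that extracts it from untreated membranes. You would lose yield and probably blame folding. This is known from only one porin and is unexplained, but you have little to gain from taking the risk.

I would favour direct extraction. Confirm it first on small portions with and without sarkosyl, blotting equivalent amounts of all supernatants and pellets, including the wash. Begin with 5% Elugent overnight at 4 °C, spin for an hour at 100,000 × g, and dilute fourfold for nickel binding. Although 1% SB3-14 may also extract well, it can inactivate TEV, so verify cleavage before committing the batch.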